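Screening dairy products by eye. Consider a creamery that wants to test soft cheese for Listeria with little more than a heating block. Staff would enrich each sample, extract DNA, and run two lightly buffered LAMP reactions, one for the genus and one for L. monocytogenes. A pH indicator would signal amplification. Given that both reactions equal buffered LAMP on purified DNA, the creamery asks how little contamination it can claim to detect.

A detection claim must be measured in cheese, separately for each primer set. An indicator changes only when acid overcomes the buffering present, so DNA can be made without a visible signal. Such misses occur with a Vibrio trh1 set and xylenol orange in spiked, autoclaved shrimp, even though that set can perform normally on purified DNA and other targets read correctly. Whether a Listeria set does this in cheese has to be checked.

Replicate portions of target-free cheese receive tenfold inocula from 1 to 10,000 CFU per 2.5 g, and controls receive none. All pass through the routine enrichment and extraction. Each extract is then tested by colour and by a reference, either qPCR or buffered LAMP. The lowest inoculum that each method consistently detects gives its working limit for that target.

The creamery should quote the limits found in cheese and reserve colour-only testing for targets that match the reference on both spiked and naturally contaminated samples. It should send negatives for reference testing wherever colour is less sensitive, and whenever a release depends on an unvalidated target.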